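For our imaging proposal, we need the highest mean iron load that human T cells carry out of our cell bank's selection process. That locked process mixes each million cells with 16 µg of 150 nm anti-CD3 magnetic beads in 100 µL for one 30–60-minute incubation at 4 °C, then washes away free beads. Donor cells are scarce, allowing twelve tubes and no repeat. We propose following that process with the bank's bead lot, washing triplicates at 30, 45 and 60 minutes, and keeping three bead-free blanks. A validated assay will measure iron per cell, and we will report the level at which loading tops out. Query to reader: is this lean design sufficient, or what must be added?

The obvious objection is that three closely spaced times at one bead dose cannot demonstrate saturation. Binding of 150 nm particles in the cold could still be rising at an hour, and more beads might load the cells further. But the proposal needs the most iron that this locked process delivers. The dose is fixed and 60 minutes is the longest permitted incubation, so longer times or higher doses would spend scarce cells on conditions the bank never uses.

A maximum hidden between the sampled times would matter more. At 4 °C, internalisation, receptor turnover and cell division are largely suppressed, so loading should rise smoothly or level off. There is no good reason to expect a sharp intervening peak. Both ends of the window and its midpoint are covered, and a curve still climbing at the end simply puts the process maximum at 60 minutes. Choosing the largest of three noisy means introduces some upward bias, but it is small, on the order of the standard error, and matters little for an imaging estimate.

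The dose amounts to 16 pg of beads per cell, only part of which is iron. Even modest capture would give hundreds of nanograms of iron per million cells, well above their native content, which the three blanks measure directly. Residual free beads could inflate the result, but the tubes receive the bank's own wash, so any carryover represents what the process actually delivers. Surface-bound beads likewise count, since the question concerns iron carried out of selection.

Using the bank's bead lot removes the main reagent mismatch. Triplicates will not characterise variation across donors, but they are reasonable for the mean sought here, and thinning them to add conditions would weaken it.

The design is sufficient, and I am confident nothing needs adding. Run the twelve tubes as proposed and report the highest blank-subtracted mean, with its spread and incubation time, as the maximum load within the bank's 30–60-minute process.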